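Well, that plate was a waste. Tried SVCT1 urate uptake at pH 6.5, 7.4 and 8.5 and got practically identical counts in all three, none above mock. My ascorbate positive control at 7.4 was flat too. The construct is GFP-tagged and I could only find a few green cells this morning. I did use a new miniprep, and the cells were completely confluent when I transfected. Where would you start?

Start with the transfection. With so few green cells and no ascorbate uptake, this plate tells you nothing about pH yet.

Confluence is the likeliest culprit, so reseed to transfect at 60 to 80%. The miniprep comes next, as endotoxin or an overestimated concentration can both hurt. Check it on a gel with a diagnostic digest.

In a few wells, compare the new prep with one that has worked, or a plain GFP plasmid. If only the new one fails, make an endotoxin-free prep from a sequence-verified clone. If both fail, try fresh reagent and lower-passage cells.

Repeat the pH series once roughly half the cells are green at 24 to 48 hours and ascorbate uptake in sodium buffer is clearly above mock.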